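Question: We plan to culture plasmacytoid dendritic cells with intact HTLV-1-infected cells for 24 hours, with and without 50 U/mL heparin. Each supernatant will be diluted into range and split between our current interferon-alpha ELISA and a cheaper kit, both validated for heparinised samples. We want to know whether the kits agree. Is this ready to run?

Best answer: You are adding a many-site competitor to virus held in a surface matrix, where such molecules can promote sticking instead of blocking it. Limited evidence says that heparin raises contacts and interferon here, probably by bridging matrix and dendritic cell, without detectably changing transmission. That would mislead anyone who treated the heparin wells as attachment-blocked.

Your comparison, though, is between two readings of the same liquid. Any extra interferon goes equally into both kits, so it can't create a disagreement between them. Go ahead as written. Run each kit with its own standards, and plot the difference between paired readings against their mean.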